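In nasal swabs from European pigs with influenza, at least one universal haemagglutinin (HA) primer set fails to give reliable sequence from most samples, even strong positives. A pool of lineage-specific primers with revised cycling recovers about two thirds of those failures. Relying on the usual universal RT-PCR and Sanger sequencing can therefore leave most of your swabs untyped.

**What should I run instead?**

Pool the pan-HA-SIV primers, one pair each for avian-derived H1, human-derived H1, 2009 pandemic H1 and H3. Use 5 pmol of each primer in a 25 µL one-step RT-PCR with SuperScript III and Platinum Taq. Run 48°C for 30 min and 94°C for 2 min, then 45 cycles of 94°C for 30 s, 55°C for 30 s and 68°C for 40 s. Finish at 68°C for 2 min.

The amplicons cover 180–230 bp across the HA cleavage site, which identifies the lineage but does not replace full-length sequencing. Most swabs with matrix Cq above 30 still fail, as does the occasional strong one. The pool can also miss one lineage in a mixed sample.

**Why does the universal set fail?**

The likely explanation is a poor match to European swine HA, although cycling and primer tails could also contribute. Most failed swabs yield a longer neuraminidase amplicon, which argues against degraded RNA or general inhibition.

**What if I only need the lineage?**

Run lineage-specific multiplex RT-qPCR first, since it types even weak swabs that fail sequencing. It misses some viruses with primer and probe mismatches, so sequence whatever it cannot type.

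**Where does this apply?**

Both failure and recovery occur in swabs of all four European lineages, as they circulated in 2015–2016. High-load cultured isolates are less affected: about a third fail with the universal set, and the pool recovers them. Performance is unproven for other universal primers, regions, hosts or newer viruses, so check before committing your samples.

**How do I check?**

Run your universal set and the pool, each with its own cycling, on about eight swabs with matrix Cq below 28 that cover your local lineages. Include positive and no-template controls, and sequence the products. If the universal set gives reliable sequence from nearly all swabs, including every lineage, keep it. If it does not, switch to the pool for the lineages it recovers.

For European swine swabs, start with the pool by default whenever you identify or confirm the HA lineage by sequencing.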